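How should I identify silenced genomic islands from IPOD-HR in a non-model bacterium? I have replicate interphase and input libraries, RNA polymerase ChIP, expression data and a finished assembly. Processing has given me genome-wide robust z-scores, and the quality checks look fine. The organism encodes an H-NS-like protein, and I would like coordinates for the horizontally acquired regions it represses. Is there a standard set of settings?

IPOD scores report how well DNA is recovered at the phenol-chloroform interphase, and bound protein can push that recovery either way. H-NS domains are positive in *E. coli*, yet Rok domains are negative in *Bacillus subtilis*. *Vibrio cholerae* has silent domains of each sign. The negative ones are AT-rich, often acquired, and overlap H-NS extensively, while the positive ones have more GC and an excess of metabolic genes. An ordinary enrichment caller could therefore overlook your protein's territory at any stringency.

Call both signs, treating these numbers as starting values:

1. Produce track A by smoothing over 256 bp and track B by smoothing over 512 bp.
2. Let T be A's 90th percentile (75th for a permissive set). Open a domain where B's median across at least 1,024 bp exceeds T. Widen it while that remains true, without crossing zero.
3. Reverse the sign of the scores, obtain a new T, and call a separate set.
4. Keep negative calls only when IPOD is depleted relative to input before polymerase subtraction. Otherwise, overcorrected active genes can pass for domains.
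5. Retain calls with low expression, replicate support and sufficient uniquely mapping input. Mask poorly mapped repeats.
6. Compare each set with the rest of the genome for AT content, mobile elements and known binding sites, permuting positions while preserving lengths. Save any composition filtering until afterwards.

Known silenced islands are your quickest guide to the sign under your protocol. If they are positive, conventional calling is adequate for those targets.

The idea that depleted complexes partition elsewhere remains unproven, and the *Vibrio* attribution relies heavily on ChIP-seq from a different strain, so seek your own binding or knockout evidence. In a knockout, examine wild-type domains individually for higher polymerase occupancy and expression. Do not demand a lower IPOD score, since removing the cause of depletion should raise it.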